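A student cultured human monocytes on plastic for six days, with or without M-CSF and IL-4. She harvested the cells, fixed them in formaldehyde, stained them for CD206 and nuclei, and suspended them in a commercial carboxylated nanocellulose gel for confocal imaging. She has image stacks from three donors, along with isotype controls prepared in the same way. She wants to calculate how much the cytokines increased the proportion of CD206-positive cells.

A CD206-positive fraction records what cells experienced while they were alive and able to make the receptor. When living monocytes spend days in nanocellulose without cytokines, the fibrils' surface group helps set that fraction, and carboxylate gives roughly half the yield of phosphate. Here the cells were fixed before they touched the gel. It only holds them still and cannot induce anything, so her gel is fine and ordinary counting applies.

Each nucleated cell in a stack is one observation. Set an intensity threshold from the isotype control, keeping acquisition settings and imaging depth consistent. If k of n cells exceed it, the estimated positive fraction is p = k/n. For independently sampled cells, its counting error is approximately √[p(1 − p)/n].

Both cultures from a donor share that person's baseline, so the cytokine effect is d = p(treated) − p(untreated). Calculate d for each donor, and report all three values with their mean. Donors are the biological replicates, however many cells she counts. She should also report fluorescence intensity, which can change even when the positive fraction does not.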